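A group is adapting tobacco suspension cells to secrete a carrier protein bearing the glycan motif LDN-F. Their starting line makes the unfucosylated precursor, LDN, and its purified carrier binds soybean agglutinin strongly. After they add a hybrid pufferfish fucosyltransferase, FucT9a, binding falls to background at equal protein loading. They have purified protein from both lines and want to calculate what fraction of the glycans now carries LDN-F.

Begin with what generates the signal. The lectin binds accessible GalNAc. An antenna can end in bare GlcNAc, fucosylated GlcNAc, LDN or LDN-F, and only LDN binds well. Fucose masks the GalNAc in LDN-F, while the first two have none. Zero signal therefore fits any mixture of three endings.

The enzyme shapes that mixture. In Nicotiana benthamiana, hybrid FucT9a makes limited LDN-F and substantial fucosylated GlcNAc. Schistosome FucTD and FucTE also suppress binding, but make mostly LDN-F without detectable fucosylated GlcNAc. We therefore need properties that separate the silent endings.

The first is antibody recognition. Run an anti-LDN-F blot, using protein from the starting line as a control. Weak staining suggests side products, although clear staining cannot establish abundance.

The second is resistance to digestion. Release the glycans with PNGase A, label them with anthranilic acid, and record negative-mode mass spectra before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase treatment. Unfucosylated antennae are removed, leaving both fucosylated endings.

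The third is mass. Each residue adds to the labeled core, giving:

m/z ≈ 1030 + 203 × antennary HexNAc residues + 146 × fucoses + 132 × xyloses.

A core with xylose and fucose thus appears at 1308. Adding fucosylated GlcNAc gives 1657, and the extra GalNAc of LDN-F gives 1860. A peak at 1714 fits LDN, two terminal GlcNAcs, or LDN-F without core fucose, but only the last should survive digestion.

Each product's share is then approximately its intensity divided by total glycan intensity after digestion. Confirm that the control digests completely and that the samples rank as they do on the blot. Sum the LDN-F shares and list fucosylated GlcNAc separately, since fucose-recognizing receptors might bind it too. Without spectra, give no ratio.

The estimate is semiquantitative. Expectations for these enzymes rest on one carrier in one host, so the suspension cells need their own measurement.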